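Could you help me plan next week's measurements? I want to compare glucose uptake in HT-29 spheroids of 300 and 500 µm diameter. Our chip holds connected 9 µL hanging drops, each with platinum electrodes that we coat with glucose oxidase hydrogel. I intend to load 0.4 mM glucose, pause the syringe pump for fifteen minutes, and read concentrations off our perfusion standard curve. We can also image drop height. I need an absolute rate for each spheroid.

Your most important task is to establish whether that curve applies during the pause. The electrodes detect hydrogen peroxide made by the oxidase. Once perfusion stops, it can pile up and sustain the current, so even a hungry spheroid may appear nearly inactive.

1. Give every drop an enzyme-free hydrogel electrode and leave some drops empty of tissue. Connect few drops, since glucose and peroxide both migrate. Calibrate before and afterward, because peroxide damages the enzyme.

2. Run a pilot at your intended volume, concentration, and duration. Some chips show little interference. If enzyme-free current is small beside the glucose signal and empty drops read properly allowing for evaporation, use your curve. If peroxide is substantial, continue below.

3. Lengthen the pause until the slow decay is evident, usually hours.

4. Perfuse peroxide alone, pause, and fit its clearance constant, kP.

5. Convert heights to volumes and fit V(t) = V0 − Et, where E is evaporation rate. From background-subtracted current I, calculate y = I·V/V0.

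6. Take y as proportional to the peroxide amount p, fed by the glucose amount g: dg/dt = −kg and dp/dt = kE·g − kP·p. Fit y = a·exp(−kP·t) + c·exp(−kt). The exponent that does not match your measured kP belongs to glucose.

7. Estimate the enzyme constant as kE ≈ S/(F·V0), which assumes a thin coating capturing half its peroxide. With slope S in A/M, V0 in liters, and F = 96,485 C/mol, it comes out per second. The spheroid constant is kS = k − kE.

8. Calculate C(t) = C0·exp(−kt)·V0/V(t), with C0 = 0.4 mM, and report uptake as kS·C(t)·V(t).

9. Check that similar drops share kP and that tissue lowers the enzyme-free signal. Complex exponents suggest transport delays, so treat their real parts as approximate or simulate diffusion of both species.

The model requires good mixing, linear sensing, and first-order uptake, and it neglects cellular peroxide removal. It has not been independently validated, so harvest drops and assay their glucose before quoting absolute rates.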